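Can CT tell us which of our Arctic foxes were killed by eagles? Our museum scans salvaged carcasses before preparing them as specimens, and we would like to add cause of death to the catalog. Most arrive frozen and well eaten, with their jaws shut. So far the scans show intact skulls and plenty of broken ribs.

Your scans record what feeding left behind, often after the lethal wounds were consumed. Eagles can spare the skull and snip ribs while eating, so neither finding excludes them. However, a fox that fought back may still hold feathers, which CT can easily miss. Thaw each specimen, open its mouth before skinning, and get any feathers identified. Then look beneath the neck and shoulder skin for talon punctures with hemorrhage, which justify "eagle kill." Eagle feathers inside the mouth justify "probable" when no other killer is indicated. Supporting evidence is thin, so consult the collectors' field records.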